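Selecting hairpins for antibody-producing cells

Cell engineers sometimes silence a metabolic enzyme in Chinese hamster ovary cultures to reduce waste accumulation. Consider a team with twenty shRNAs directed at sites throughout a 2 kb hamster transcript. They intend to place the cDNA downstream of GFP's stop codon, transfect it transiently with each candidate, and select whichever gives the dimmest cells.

This task calls for several reporters. With the whole cDNA attached, effective hairpins may appear weak, particularly when their sites lie far downstream, so the dimmest culture need not contain the best silencer.

Subdivide the cDNA into segments of approximately 400–650 bp and build one reporter per segment, inserting it just beyond the stop codon. Assay each shRNA with the segment containing its site, relative to the same reporter given empty vector. Because the supporting evidence comes from human cells, confirm the leading candidates by measuring the hamster transcript itself.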